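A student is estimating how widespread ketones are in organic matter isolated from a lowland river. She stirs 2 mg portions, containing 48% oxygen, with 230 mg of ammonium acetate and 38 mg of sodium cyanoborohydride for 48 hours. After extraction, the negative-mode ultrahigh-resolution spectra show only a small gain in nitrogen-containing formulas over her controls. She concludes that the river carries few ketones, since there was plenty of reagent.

Her quick conclusion could mistake suppressed labeling for scarce ketones.

**Why might labeling be weak?** Her sample holds 2 × 0.48 ÷ 16 = 0.06 mmol of oxygen, making her dose about 50/10 ammonium/hydride equivalents. Such excess can roughly halve the signal.

**What should she run?** She should compare 2/0.4, 10/2 and 50/10 with reagent-free controls, choosing where nitrogen-containing signal and extracted nitrogen both peak. Evidence is limited, so her optimum may differ.

**How can she then raise conversion?** She can stir for a week at that dose, accepting lower carbon recovery.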